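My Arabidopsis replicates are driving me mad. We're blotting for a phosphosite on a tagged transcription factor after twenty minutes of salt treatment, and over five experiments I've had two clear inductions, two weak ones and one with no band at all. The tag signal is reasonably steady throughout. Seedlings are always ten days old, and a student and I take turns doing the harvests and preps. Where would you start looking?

I'd start with the harvest and extraction, because a steady tag with an erratic phospho signal suggests dephosphorylation during the prep. Check the five results against who did each one and which buffer batch they used, then consider these in order:

- Samples may be thawing or sitting in weak inhibitors. Freeze within seconds, grind under liquid nitrogen and add hot SDS buffer straight to the frozen powder. If you need a native extract, add phosphatase inhibitors fresh.
- The treatment may differ between you. Agree on salt concentration, delivery and time of day, and stagger samples so that each gets exactly twenty minutes. Handle mocks identically, since touch and wounding activate stress kinases.
- The phospho antibody may be inconsistent, particularly if reused. Make a fresh dilution in BSA and TBST.

The quickest check is to rerun leftovers from all five experiments on one gel. If the differences vanish, it was the blotting. Otherwise, each treat a batch of seedlings, split the frozen powders and both extract from each. You'll see whether the signal follows the person treating or the person extracting.

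Hot SDS suits most sites but can occasionally abolish a phospho signal, so if those extracts show only the tag, compare an unheated extract of the same powder, made with fresh inhibitors.

If the signal still varies, try 5, 10, 20 and 40 minutes, as you may be sampling the falling edge of a brief peak. Keep aliquots of one good induced extract to run on every blot.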